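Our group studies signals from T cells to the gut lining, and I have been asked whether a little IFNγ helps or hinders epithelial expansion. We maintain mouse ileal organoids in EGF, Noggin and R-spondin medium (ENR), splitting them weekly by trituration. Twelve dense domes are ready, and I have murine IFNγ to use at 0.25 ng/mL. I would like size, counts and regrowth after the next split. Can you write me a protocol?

The most important choice is to keep IFNγ out of the first medium. Trituration wounds the tissue, and fragments exposed straight away establish less well at a dose they tolerate 90 minutes later. Your vehicle group never experiences that combined stress, so the comparison would make IFNγ look inhibitory.

1. On day 0, triturate, note the time and pool the fragments. Seed about 100 in each 30 µL Matrigel dome, recording the starting numbers.
2. When the gel has set, add 500 µL of ENR without cytokine.
3. Rest all wells for the same interval. Use at least 90 minutes, or 24 hours for the schedule below.
4. On day 1, count established organoids, then change to ENR with 0.25 ng/mL IFNγ or vehicle.
5. On day 3, replace both media with fresh batches.
6. On day 5, go back to plain ENR. IFNγ stimulates proliferation at first, but five days of treatment can reduce the stem cells needed for regrowth. Stopping at four is a practical choice without a guarantee of safety.
7. On day 6, measure area for growth and number for establishment and survival.
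8. On day 7, split every well at the same ratio. Count on day 10, and calculate relative growth as treated count divided by vehicle count.

Support for the recovery interval is limited, so include two extra arms in your first run that receive IFNγ or vehicle at plating. For each arm, divide viable organoids by fragments seeded. A deficit found only with immediate IFNγ measures the injury-dependent toxicity in your line. A deficit after resting too calls for longer recovery or less cytokine.

Counts may stay unchanged in complete ENR. To look for growth support, omit EGF and add an EGF-neutralizing antibody in both treated and vehicle wells. Alternatively, give 10 ng/mL IL-10 alongside the delayed IFNγ, with an IL-10-only control.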